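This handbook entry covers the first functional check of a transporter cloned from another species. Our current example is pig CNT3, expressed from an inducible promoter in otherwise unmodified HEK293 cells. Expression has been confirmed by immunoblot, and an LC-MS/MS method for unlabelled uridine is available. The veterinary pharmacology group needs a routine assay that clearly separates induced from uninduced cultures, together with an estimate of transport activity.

The usual approach is to silence the host's ENT1 and ENT2 with dipyridamole. This can enlarge the induced signal yet cut the fold difference by about half, because the control rises more steeply. Mass spectrometry includes the cells' own uridine, which may be trapped when exit is blocked. That mechanism is unproven and the evidence comes from one cell system, so test your line.

1. Plan triplicate induced and uninduced dishes with no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole. Give each condition substrate-free blanks. This comparison matters most, because the strongest block may separate the cultures least well.
2. Prepare buffer containing 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄. Sodium drives concentrative uptake.
3. Use polyornithine-coated 60 mm dishes so cells stay attached. Equilibrate in 4 mL buffer for at least 20 minutes at 37 °C.
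4. Replace with 2 mL warm buffer containing 10 µM uridine and the assigned inhibitor for 10 minutes. Omit uridine from blanks.
5. Wash four times with 4 mL ice-cold buffer to remove external substrate. Lyse in 1 mL methanol and measure uridine. Use protein from parallel dishes to calculate pmol/min/mg.
6. Inspect the blanks. An inhibitor that raises them suggests endogenous uridine retention. Do not subtract them for ratios, since they can make up half the control signal.
7. Choose the condition with the best reproducible induced/uninduced ratio. NBMPR, which blocks ENT1, is the likely choice, with no inhibitor close behind.
8. Quantify activity as clearance, (induced rate − uninduced rate)/substrate concentration, after confirming that uptake is linear with time.
9. Set pass limits from your own good batches. Repeat the comparison for each new substrate, since dipyridamole can be best for a drug such as gemcitabine.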